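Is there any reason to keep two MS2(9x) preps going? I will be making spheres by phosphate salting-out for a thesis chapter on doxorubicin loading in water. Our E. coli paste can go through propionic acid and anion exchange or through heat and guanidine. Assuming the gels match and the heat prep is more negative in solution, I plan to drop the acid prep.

You would be dropping the better bet. The acid prep is less negative as soluble protein, but it assembles into spheres that are about twice as negative and load around 1.7 times as much doxorubicin. Neither gels nor mass spectra tell the stocks apart. Those figures apply to one batch, so confirm the gain with yours.

Combine 100 µl of 10 mg/ml silk with 1 ml of 2 M potassium phosphate at pH 8, scaling up as needed. Wait 2 hours at room temperature, then dialyze into water overnight. Incubate 1 mg of spheres with 1 ml of 25 µg/ml doxorubicin for another night. With these amounts, 25 minus the supernatant concentration in µg/ml gives loading in µg/mg.

Different packing probably explains the advantage, although the acid prep never sees DNase and residual nucleic acid could also produce it. Read A260/A280 beforehand. If it shows contamination, nuclease followed by fragment removal is worth trying, after which you should repeat the loading. Make the acid prep your default and let sphere uptake confirm it.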